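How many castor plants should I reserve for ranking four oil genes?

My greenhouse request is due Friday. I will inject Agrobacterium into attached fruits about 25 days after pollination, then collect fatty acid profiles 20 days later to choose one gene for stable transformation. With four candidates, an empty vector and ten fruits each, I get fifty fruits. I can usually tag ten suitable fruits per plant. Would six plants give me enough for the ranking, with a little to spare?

Six will be too few, but change your injection date before you change the booking. Castor seeds injected 20–30 days after pollination almost always abort within 20 days, so extra plants would hardly help at day 25.

**Move to about day 40.** You give up a head start on oil accumulation, but you catch the fastest synthesis with seeds that have a fair chance of reaching harvest. Going on to day 50 saves more seeds while leaving your genes little new oil to affect.

**Then budget for 50–60% abortion.** That is normal even with a thin suspension and a pressure vent.

Fruits to inject = usable fruits wanted ÷ (fraction surviving × fraction of survivors expressing).

At 40% survival, you need at least 25 per group, or 125 altogether, which is thirteen plants. That assumes every survivor expresses its construct. Using one half as a placeholder for expression, you need 250 fruits on 25 plants. Add a few plants for preliminary checks.

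Here is how I would run it:

1. Label flowers with their pollination dates. Near day 40, dissect extras to make sure the endosperm is well formed, gaining oil and still moist.
2. Grow each Agrobacterium culture to OD 0.2. Centrifuge it and replace the broth with an equal volume of MS containing 30 g/L sucrose and 100 µM acetosyringone.
3. Reach the endosperm through the fruit wall with a 0.33 mm needle. Prick a separate outlet in the seed and infuse around 300 µL. Treat all five groups at the same age.
4. Log abortions until you harvest 20 days later. A count at five days will look misleadingly good.
5. Test for expression, then rank the genes by their fatty acid shifts from the empty vector. Oil stored beforehand will shrink those shifts. Put survival beside each rank, because a gene that kills more seeds may leave an unrepresentative sample.

The age recommendation has a slim evidence base, and the injection settings are simply ones that work. Your cultivar or temperature could move the window. If you can, inject small batches at 35, 40 and 45 days, wait the whole 20 days, and use the youngest age that leaves enough expressing survivors. That also gives you real fractions for the formula.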